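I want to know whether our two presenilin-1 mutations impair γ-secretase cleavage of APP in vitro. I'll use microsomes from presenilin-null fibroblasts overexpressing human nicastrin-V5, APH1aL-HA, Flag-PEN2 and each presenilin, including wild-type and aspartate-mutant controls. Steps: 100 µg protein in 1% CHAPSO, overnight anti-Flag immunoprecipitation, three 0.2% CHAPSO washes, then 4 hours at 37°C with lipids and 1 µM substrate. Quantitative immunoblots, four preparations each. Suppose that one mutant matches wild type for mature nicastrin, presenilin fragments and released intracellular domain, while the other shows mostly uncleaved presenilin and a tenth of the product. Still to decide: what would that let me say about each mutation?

Immunocapture assays of γ-secretase were built around wild-type enzyme, and they rely on the complex surviving detergent and on the tag recovering representative material. CHAPSO preserves the active complex, and the null background removes endogenous presenilin, but mutants deserve a closer look.

Capture through PEN2 could select a subpopulation, missing presenilin in incomplete assemblies. To change the answer, however, a substantial active pool would have to escape capture. PEN2 is required for activity, so the missed PEN2-free intermediates are essentially inactive. Complexes containing endogenous PEN2 should be a minority under overexpression and catalytically similar. Poor assembly could still reduce recovery, but the presenilin and nicastrin blots would show that. Tag choice is therefore unlikely to create a tenfold difference.

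The readout also relies on intracellular domain release representing cleavage as a whole. It reports the initial ε-cleavage, whereas subsequent trimming determines Aβ length. Presenilin mutations can impair trimming while sparing the first cut, which limits how broadly a normal result can be worded.

The first mutation can be said to support normal complex maturation, presenilin endoproteolysis and ε-cleavage of APP under these conditions. Calling it fully normal or benign would require more, starting with Aβ38, Aβ40, Aβ42 and Aβ43 measurements from the same reactions. The second strongly impairs both endoproteolysis and APP cleavage, leaving about 10% of wild-type product, which counts as residual activity if it exceeds the aspartate-mutant background. Comparable recovery of total presenilin and mature nicastrin would indicate an assembled but poorly active enzyme, while reduced recovery would implicate assembly or stability as well. Failed autoactivation is the likeliest explanation, although one catalytic defect could cause both findings, so the lack of endoproteolysis is not proven to cause the lost activity.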